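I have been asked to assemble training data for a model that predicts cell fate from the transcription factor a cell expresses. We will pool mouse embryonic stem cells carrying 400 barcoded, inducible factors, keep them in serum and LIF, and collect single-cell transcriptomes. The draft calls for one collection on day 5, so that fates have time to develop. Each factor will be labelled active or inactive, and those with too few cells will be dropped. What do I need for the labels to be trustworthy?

The model will learn only from factors whose cells are still there to sequence. In this medium, potent factors often reduce net growth and increase death, while cells with weak factors keep multiplying. Some of my best positive examples would be nearly gone by day 5, and the cell-count filter would discard them. Recovering most barcodes would not reassure me, since most of the library remains detectable even as hits are lost.

Many strong factors have already changed the transcriptome 24 hours after induction, and sampling then gives more hits. That should be my main collection. I also want slower responses, for which 72 hours seems a reasonable second point.

At each time I will score every factor by its cells' transcriptomic distance from controls and store the cell count alongside. Early hits that vanish will keep their positive label and be retested individually. Sparse late entries will be recorded as missing, never as inactive. Any claim of lasting fate will need separate inducer-withdrawal tests.

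I am rewriting the draft around day 1, with a smaller day 3 collection.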